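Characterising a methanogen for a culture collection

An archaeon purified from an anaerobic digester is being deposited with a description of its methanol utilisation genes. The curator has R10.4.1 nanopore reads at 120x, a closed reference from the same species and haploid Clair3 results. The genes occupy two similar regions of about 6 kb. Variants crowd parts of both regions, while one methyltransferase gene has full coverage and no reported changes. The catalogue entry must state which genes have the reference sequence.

Reading the entry straight from the variant file could overstate the resemblance. Where a long repeat is also crowded with variants, accurate reads can be assigned to the wrong copy. Their bases compete with the true allele, and the caller may emit nothing. Full coverage is no safeguard, because each region can gain as many reads as it loses. Proceed as follows.

1. Define the repeats. Run `nucmer --maxmatch --nosimplify` with the reference as both inputs, then `show-coords -rTH -I 60` on the resulting delta file. Remove each region's match to itself and merge the remaining intervals.
2. Measure variation in 100 bp windows and mark repeats that exceed the genome's background. Count uncalled differences in the pileup too, or missed variants will hide the density.
3. Examine base counts along all copies, including positions between confident calls. Suspect misassignment where mixtures clearly exceed single-copy noise, particularly if one allele is found in the partner region.
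4. Obtain a second set of calls from Medaka with the appropriate basecaller model. Most alternative callers are vulnerable in the same way as Clair3, so a majority vote settles little.
5. Determine each copy's own sequence. This step matters most. Collect reads that continue far into unique flanks, ideally both, and count them, since a good average read length does not ensure that they predominate. A de novo assembly across the region also serves. Verify that the mixtures have gone, then align each consensus to the reference. If they remain, investigate copy number and culture purity.
6. List a gene as matching only when its own copy supports that. Otherwise enter it as having no calls and an unresolved sequence within a variant-dense repeat.

Evidence for this failure and for Medaka's advantage is narrow, and no length or identity cutoff is established. The reasoning about depth and anchoring follows from how mapping works, so check it by comparing pileups before and after step 5. Most repeats give no trouble and should not be masked wholesale.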